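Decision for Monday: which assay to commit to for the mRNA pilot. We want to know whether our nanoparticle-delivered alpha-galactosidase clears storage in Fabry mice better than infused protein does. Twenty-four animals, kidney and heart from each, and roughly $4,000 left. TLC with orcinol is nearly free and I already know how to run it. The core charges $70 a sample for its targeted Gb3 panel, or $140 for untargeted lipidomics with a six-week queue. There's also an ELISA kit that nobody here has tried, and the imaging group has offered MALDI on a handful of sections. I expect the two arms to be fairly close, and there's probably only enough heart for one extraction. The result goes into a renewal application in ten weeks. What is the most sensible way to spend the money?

Commit to the core's targeted Gb3 panel. All 48 samples cost $3,360, leaving about $640 for repeats, and it is the option most likely to resolve two close arms.

1. Before Monday, confirm that the price includes extraction, that an internal standard goes in before extraction, and that they can deliver within about five weeks. Ask how much tissue they need and whether they can quantify near wild-type heart levels. Have them report non-, mono- and di-hydroxylated Gb3 separately in kidney, adding transitions if needed. The hydroxylated classes barely respond to infused enzyme, so the total can hide a difference between arms. Total Gb3 is fine for heart.
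2. Spend $140 on two spare samples first, ideally untreated Fabry kidney and wild-type heart, to check both ends of the range.
3. Homogenize each sample, reserve a little for protein normalization, and have the core keep the leftover extracts so that heart can be reinjected.
4. Submit samples blinded and randomized, with each tissue in one batch. Include untreated Fabry controls, using the reserve if they aren't among your 24.
5. Name the primary endpoint beforehand and report the ratio between arms with its confidence interval. I'd choose non-hydroxylated kidney Gb3, provided your protein dose leaves some to clear. Whether mRNA lowers the hydroxylated classes is uncertain, so compare those and the total with untreated controls too. With eight per arm and a 20% CV, you can reliably detect only differences of about 30%.

TLC is a fallback for showing large reductions, but is unlikely to separate close arms. Untargeted lipidomics costs $6,720, and an untried ELISA risks your only heart sample. If MALDI is free, set aside some kidney before homogenizing for a supporting figure in the renewal.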